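How can a test work perfectly and still miss what you want? Papillomavirus breaks its circular genome when it integrates into ours, and PCR can reveal this through the loss of a short viral target. Breaks elsewhere leave that target intact, so integration is undercounted. A test built around one version of something can overlook the other versions. Keep that in mind as we turn to your project.

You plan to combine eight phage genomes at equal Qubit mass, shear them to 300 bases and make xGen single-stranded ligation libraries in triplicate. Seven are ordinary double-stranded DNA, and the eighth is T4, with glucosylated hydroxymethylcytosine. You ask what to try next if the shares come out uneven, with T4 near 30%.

Your "equal" masses also rest on one test covering several versions of its target. The dye is your short PCR target, and modified DNA is the break it overlooks. Whatever goes uncounted still enters the tube, so you could abandon a good kit for reporting a real excess. The likeness ends at the remedy: the virologist can extend the same assay along the genome, whereas you need a different physical measurement.

Qubit appears to see only about a third of T4 DNA, probably because of the modification. Ligation recovers it reasonably well, giving about two to three and a half times the intended share. Please don't switch to multiple displacement amplification, which would nearly erase it.

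Instead, clean the stocks thoroughly and read each by absorbance and Qubit. Divide T4's absorbance-to-Qubit ratio by the typical ratio of the other seven. A factor of three predicts three parts in ten, just your 30%. If the numbers agree, keep the kit and remake the pool by absorbance.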